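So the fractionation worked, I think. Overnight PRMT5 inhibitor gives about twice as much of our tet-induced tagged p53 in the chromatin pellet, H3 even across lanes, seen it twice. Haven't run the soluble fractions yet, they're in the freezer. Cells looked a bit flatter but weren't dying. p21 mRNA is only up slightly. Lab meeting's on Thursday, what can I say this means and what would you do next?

You can say that PRMT5 inhibition gave about twice as much tagged p53 in the chromatin fraction in two experiments. You can't yet say it binds chromatin better, because there may simply be more p53. That's my best bet, since PRMT5 inhibition can stabilise p53 through altered MDM4 splicing, and it could also change tet-driven expression. Even H3 only shows equal loading.

In order, I would:

1. Run the soluble fractions beside the pellets before Thursday, loading equal cell equivalents and probing for the tag, H3 and tubulin. If both fractions double, it's abundance. If the total holds steady while the pellet's share rises, it's redistribution. Tubulin in the pellet suggests carryover.
2. Blot for symmetric dimethylarginine to confirm inhibition, which may be only partial overnight.
3. Use your existing cDNA to measure the transgene, MDM2 and PUMA. More transgene mRNA points to induction, while unchanged mRNA with more protein calls for a cycloheximide chase.
4. Follow up any redistribution with ChIP-qPCR at p21 and MDM2, adjusting doxycycline to match p53 levels, because pellet signal doesn't prove binding at targets.

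Present the slight p21 rise as preliminary. The flatter cells could reflect early arrest, which EdU labelling would test.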